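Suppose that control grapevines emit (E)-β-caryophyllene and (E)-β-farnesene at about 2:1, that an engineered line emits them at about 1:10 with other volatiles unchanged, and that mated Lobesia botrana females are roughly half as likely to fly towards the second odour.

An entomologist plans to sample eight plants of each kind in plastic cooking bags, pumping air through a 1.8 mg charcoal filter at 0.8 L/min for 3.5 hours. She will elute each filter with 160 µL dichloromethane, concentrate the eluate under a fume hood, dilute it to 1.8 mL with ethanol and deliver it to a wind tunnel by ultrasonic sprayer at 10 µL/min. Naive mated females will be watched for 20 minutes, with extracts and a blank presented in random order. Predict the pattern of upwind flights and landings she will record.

The two odours differ twentyfold in their caryophyllene-to-farnesene ratio, so processing would have to be strongly selective to erase or reverse the contrast.

Each collection draws 168 L of air through a small charcoal bed, and some light volatiles may break through or evaporate with the dichloromethane. The two target compounds, however, are isomeric sesquiterpenes that adsorb strongly and are far less volatile than the solvent. Their losses should be broadly similar and shared by both plant types. Ultrasonic spraying then releases the mixture with little fractionation. Losing lighter compounds might lower overall attraction, but should not create a difference between lines whose other volatiles are the same.

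Dose and solvent could also affect responses. Spraying 1.8 mL at 10 µL/min releases 210 minutes of collection over 180 minutes, which is near the plant's own rate before losses. Ethanol is common to all treatments, and the solvent blank measures its contribution.

She should therefore record the most upwind flights to control extracts, roughly half as many to engineered extracts, and few to the blank. Landings should be less frequent than flights, since some females abandon the approach, but should follow the same order.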